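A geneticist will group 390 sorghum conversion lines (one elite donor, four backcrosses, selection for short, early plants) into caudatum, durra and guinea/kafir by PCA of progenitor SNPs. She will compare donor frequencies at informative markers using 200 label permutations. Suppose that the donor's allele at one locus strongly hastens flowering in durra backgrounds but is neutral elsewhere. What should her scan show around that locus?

The groups are defined from progenitor SNPs, which matters because grouping the converted lines themselves could let shared donor segments influence the classification and make the comparison circular. Using progenitors avoids this. Restricting the comparison to informative markers likewise means that she measures actual introgression, without counting alleles that a group already shared with the donor.

Selection can then be followed directly. In durra families, plants carrying the donor allele flower earlier and are preferentially kept at each cycle, together with the linked donor DNA. In caudatum and guinea/kafir families, the allele brings no advantage, so its expected frequency halves with each backcross to roughly 3%, unless it happens to lie near another selected height or maturity gene.

Two hundred permutations limit the smallest attainable P value to about 0.005. That is too coarse for a Bonferroni correction across thousands of markers, but adequate for an approximate 5% genome-wide threshold based on the largest statistic in each permutation. With groups averaging 130 lines, a strongly selected allele should produce a difference well beyond sampling noise.

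Her scan should therefore show a durra-specific peak of donor frequency, centred near the locus and tapering with genetic distance, while the other two groups stay near background. The between-group difference should exceed the permutation threshold there. The peak's height will depend on how consistently breeders retained the allele, and it need not reach 100%.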